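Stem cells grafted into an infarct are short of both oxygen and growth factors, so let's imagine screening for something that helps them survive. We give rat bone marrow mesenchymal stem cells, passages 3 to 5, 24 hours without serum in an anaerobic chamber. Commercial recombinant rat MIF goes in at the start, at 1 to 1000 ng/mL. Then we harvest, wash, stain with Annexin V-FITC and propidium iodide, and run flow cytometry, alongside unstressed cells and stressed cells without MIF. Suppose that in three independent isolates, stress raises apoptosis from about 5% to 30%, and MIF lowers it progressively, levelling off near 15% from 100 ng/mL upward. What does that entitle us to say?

A graded response that levels off and recurs in three independent isolates is what a real protective effect should look like. One possible distortion is the harvest, since dying cells detach and can be lost with the medium or washes. To manufacture this result, however, MIF would have to cause the selective loss of more than half the apoptotic cells, increasingly with dose. With identical handling that is unlikely, and routine pooling of floating and attached cells largely removes the concern. Membrane damage during detachment is also a poor explanation, given the 5% baseline in unstressed cells.

Another possibility is endotoxin in the recombinant protein, because lipopolysaccharide can influence stem cell survival. At a typical commercial limit of 1 endotoxin unit per microgram, 100 ng/mL MIF would bring roughly 0.01 ng/mL at most. That is far below the concentrations usually used to protect these cells, so contamination is unlikely to account for the effect.

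The data support saying that recombinant MIF reduces apoptosis of rat marrow mesenchymal stem cells during 24 hours of combined serum and oxygen deprivation, in a concentration-dependent manner. It halves apoptosis from about 30% to 15%, removing roughly 60% of the stress-induced increase, provided the propidium iodide channel shows no offsetting rise in dead cells. The effect is maximal by about 100 ng/mL, making that a sensible working concentration. MIF is a valid hit from this screen, while its mechanism, the durability of protection and any benefit to grafts in an infarct remain questions for further experiments.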